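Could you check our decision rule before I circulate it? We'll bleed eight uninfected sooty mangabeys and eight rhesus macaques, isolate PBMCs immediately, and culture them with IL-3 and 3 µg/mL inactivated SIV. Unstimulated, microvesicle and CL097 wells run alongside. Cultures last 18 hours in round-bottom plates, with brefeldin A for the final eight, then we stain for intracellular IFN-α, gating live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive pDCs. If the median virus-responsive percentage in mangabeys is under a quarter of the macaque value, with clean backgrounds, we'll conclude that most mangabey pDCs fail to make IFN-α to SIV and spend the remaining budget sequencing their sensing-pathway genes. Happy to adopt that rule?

Brefeldin A makes IFN-α stainable by trapping it, so it also decides which part of the response is visible. Added at hour ten, it retains what cells make between hours ten and eighteen, while earlier product has largely been secreted. pDCs can respond to virus within a few hours and then shut production down. A mangabey cell that responded strongly and stopped by hour ten would therefore look much like one that never responded. I do not know that the species differ in timing, but it is plausible for a host that resolves its interferon response to SIV more readily than macaques do.

The controls do not close that gap. Unstimulated and microvesicle wells exclude background and responses to contaminants in the virus preparation. Good CL097 staining would show that the antibody recognises mangabey IFN-α and that the cells can make it, but a small agonist need not share the kinetics of virions that require uptake and processing. Eight animals per species would simply reproduce a timing difference convincingly.

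IL-3 supports survival but can also reduce staining of its receptor, CD123. It is present in every well, though, so the unstimulated wells should expose a gross gating problem. Immediate isolation avoids storage damage, round-bottom wells provide the same cell contact for both species, and the live gate excludes dead cells. None of these recovers the missing ten hours.

Simply adding brefeldin at the start would create another problem, because it could disturb virus trafficking and block the secreted interferon that amplifies the response. Staggered windows make more sense.

I would not adopt the rule yet. From the same bleeds, I would add parallel wells with brefeldin from hours two to six and six to ten, each harvested as its window ends, with the same controls. If mangabeys stay below a quarter of the macaque value in every window while responding to CL097, I would proceed with sequencing. If they respond substantially early on, I would drop the claim that most fail to make IFN-α and spend the money on why production stops sooner.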